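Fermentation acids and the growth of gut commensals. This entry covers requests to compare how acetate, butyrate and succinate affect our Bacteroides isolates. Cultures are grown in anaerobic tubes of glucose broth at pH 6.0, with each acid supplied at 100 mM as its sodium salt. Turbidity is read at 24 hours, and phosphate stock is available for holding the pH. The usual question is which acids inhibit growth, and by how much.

Test every acid without added buffer and at several buffer concentrations.

1. Prepare each acid, plus acid-free broth, with 0, 10 and 50 mM phosphate, adding 100 mM if needed. Phosphate that is tolerated alone can turn partial inhibition into no growth, or mild stimulation into strong inhibition. An acid-free pilot cannot reveal this.
2. Include three independent cultures and sterile blanks, to measure variation and background.
3. Check pH after sterilization and gassing, and after growth, because drift can mimic an interaction.
4. Do not top up sodium, since extra salt might deepen inhibition. Run separate sodium chloride tubes matching the added ionic strength, about 0.10 M for acetate or butyrate and 0.25 M for succinate.
5. Subtract blanks, then divide by the acid-free reading at the same phosphate level. Changing ratios suggest an interaction, so fit turbidity against acid, buffer and their interaction.
6. Adopt the lowest concentration that keeps drift within 0.2–0.3 units, and confirm that adjacent levels agree. The evidence is too thin to guarantee that 50 mM is safe. If levels disagree, report each with its final pH.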